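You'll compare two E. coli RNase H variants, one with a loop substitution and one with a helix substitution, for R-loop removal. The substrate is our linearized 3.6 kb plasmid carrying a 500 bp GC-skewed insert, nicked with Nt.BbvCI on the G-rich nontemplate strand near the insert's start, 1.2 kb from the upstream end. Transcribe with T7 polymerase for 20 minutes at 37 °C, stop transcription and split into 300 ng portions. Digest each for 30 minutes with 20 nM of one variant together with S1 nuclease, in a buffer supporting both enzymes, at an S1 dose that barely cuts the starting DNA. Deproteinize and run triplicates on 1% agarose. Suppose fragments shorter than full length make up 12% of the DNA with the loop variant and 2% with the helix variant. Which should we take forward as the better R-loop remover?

My first instinct is that S1 cuts R-loops, so fewer fragments means better removal and the helix variant wins. But a shorter fragment on a native gel requires both DNA strands to break. S1 can digest the displaced nontemplate strand, while the template strand is paired with RNA and largely protected. An R-loop that keeps its RNA should therefore mostly stay in one piece.

What changes when RNase H shares the tube? If S1 has already destroyed the displaced strand, removing the RNA exposes template with no partner to reanneal to. S1 can then cut it, giving pieces of roughly 1.2 kb and 1.9 to 2.4 kb. By this route, fragments are a product of RNA removal, and 12% indicates more activity than 2%.

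Could the nick alone explain them? S1 can cut opposite nicks, but this dose barely cuts the starting DNA. Unequal R-loop formation is no explanation either, since the portions come from one transcription reaction. A contaminating nuclease in the loop preparation is possible, but nothing points to one.

The alternative I cannot dismiss is a race. A very fast RNase H might clear the RNA before S1 damages the displaced strand, restoring a resistant duplex and also giving 2%. However, S1 has access to that strand from the outset, and its nick and G-rich sequence may slow reannealing. The helix variant would have to outrun S1 on most molecules, whereas weak activity explains its result without that requirement. I favour weak activity, though one endpoint cannot prove it.

I would take the loop variant forward, with moderate confidence. Before discarding the helix variant, I would repeat the digest with S1 given a head start, alongside a portion without RNase H. That eliminates the race, so fragments above the control should track RNA removal.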